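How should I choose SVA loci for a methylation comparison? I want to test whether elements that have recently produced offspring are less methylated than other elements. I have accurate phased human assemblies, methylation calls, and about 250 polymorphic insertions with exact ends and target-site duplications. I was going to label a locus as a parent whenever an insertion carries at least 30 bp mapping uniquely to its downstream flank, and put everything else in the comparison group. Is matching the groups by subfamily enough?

Fix the parent labels first, because your rule will put real parents in the comparison group and could blur any difference.

Some offspring carry only about 9 bp of flank, often just the parent's target-site duplication (TSD). Go back and collect extra sequence of any length before each insertion's downstream TSD, leaving out poly(A) and lone tail substitutions. Align insertions with short extras to likely parents plus flanks, narrowing by subfamily and shared variants. Credit a parent when those bases match right after its tail, starting at its TSD. Leave unmatched cases unresolved.

Next, rescue the longer segments with multiple hits. A hit trailed by poly(A), or inside the same TSD pair as an SVA, is probably another offspring. Find the hit without those features, check it in chimpanzee, and look upstream for the parent in your assemblies.

The reliability of very short matches is not well measured, so see how often unrelated SVA flanks match too. Then run your methylation test with and without parents supported only by short matches. Call the comparison group "no detected offspring", since many copies carry no flank.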